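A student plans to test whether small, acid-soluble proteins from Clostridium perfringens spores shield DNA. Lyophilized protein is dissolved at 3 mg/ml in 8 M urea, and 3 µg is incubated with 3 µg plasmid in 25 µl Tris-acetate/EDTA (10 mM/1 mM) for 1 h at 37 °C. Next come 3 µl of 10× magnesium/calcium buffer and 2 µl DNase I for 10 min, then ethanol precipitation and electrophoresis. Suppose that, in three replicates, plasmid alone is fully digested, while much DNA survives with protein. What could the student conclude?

I want to know whether anything other than protein binding could keep this DNA from being digested. The urea catches my eye first, because it arrives with the protein and may be absent from the plasmid-only tube. Delivering 3 µg takes 1 µl of stock, giving 0.32 M urea during binding and about 0.27 M during digestion. To explain the result, that would have to turn complete digestion into substantial survival. DNase I is a sturdy, disulfide-stabilised enzyme, and I would expect serious inhibition to need molar concentrations. The dilution should also let these small proteins bind, since they largely fold on contact with DNA. Adding 1 µl of 8 M urea to the control would be tidy, but I would expect it still to digest fully.

Next I wonder whether the nuclease could be starved of metal ions. The EDTA ends up at about 0.8 mM, but it is the same in both tubes, and the digested control shows that enough magnesium and calcium remain. The protein is only roughly 15 µM, far too little to sequester a meaningful share of the divalent ions.

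Could the protein instead inhibit DNase I directly? This design doesn't strictly exclude that, but these proteins belong to a family that coats DNA, and equal masses provide roughly one protein per ten base pairs. That is enough to cover a substantial part of the plasmid, especially with cooperative binding, though probably not all of it. Survival of much of the DNA, perhaps as shorter fragments, fits that well.

I think the student can conclude that the protein preparation protects plasmid DNA from DNase I in vitro, most likely by binding it and blocking access. That supports the proposed shielding role, while protection against heat or ultraviolet light inside spores would be a separate question.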